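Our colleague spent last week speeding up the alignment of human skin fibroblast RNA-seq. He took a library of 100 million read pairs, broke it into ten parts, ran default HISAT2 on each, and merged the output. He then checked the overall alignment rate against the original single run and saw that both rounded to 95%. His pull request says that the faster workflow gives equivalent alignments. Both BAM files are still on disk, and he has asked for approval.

The claim of equivalence needs a different check, because alignment rate stays almost constant when reads merely switch from multimapped to unique. That switch is what splitting tends to cause. Each HISAT2 process builds its own collection of splice sites, and a smaller collection probably hides some of a read's alternative locations. With ten parts, I would anticipate about 1% more unique reads and somewhat under a tenth fewer secondary alignments, although the evidence for those amounts is slim.

Before approval, he should extract both counts from the two files and report 100 × (merged − unsplit) / unsplit for each. He should also match unique reads by name and mate, tally changes in chromosome or position, and compare mismatch rates. A rise in unique reads should be described as a side effect of splitting, with no claim of better mapping.

The workflow should fix one small process count for all samples. If he needs equivalence, he can try `--no-temp-splicesite` with a shared junction list in both runs, then repeat the comparison, since that fix is unverified.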